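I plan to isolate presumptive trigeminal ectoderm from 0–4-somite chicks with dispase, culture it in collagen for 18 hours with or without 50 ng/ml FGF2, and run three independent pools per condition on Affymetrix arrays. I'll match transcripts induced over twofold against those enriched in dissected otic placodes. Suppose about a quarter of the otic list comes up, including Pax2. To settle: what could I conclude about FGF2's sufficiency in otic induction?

I could conclude that FGF2 is sufficient to switch on part of the early otic programme, including Pax2, in competent ectoderm, but that it does not reproduce the full placode profile under these conditions. About a quarter of the otic-enriched transcripts rise more than twofold within 18 hours, and the untreated explants show that this is due to FGF2, since they share the dispase treatment and collagen culture.

Could the other three quarters be missing simply because trigeminal ectoderm is the wrong tissue? That would require it to have lost otic competence by the time I dissect it. At 0–4 somites, however, it belongs to the same preplacodal territory as the future ear, is not yet committed, and can form an otic placode when grafted to the otic position. The induction of Pax2 and many other otic genes would also show that my explants can respond appropriately. Presumptive otic ectoderm would be a poorer test of sufficiency, because it is already exposed to inducing signals from the underlying mesoderm and neighbouring hindbrain. The trigeminal tissue is a suitable choice and is unlikely to explain so large a shortfall.

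The reading is therefore that FGF2 initiates otic induction, with the responding genes including both direct and downstream targets. The remainder probably need further signals, such as Wnt, or more time, and the exact fraction belongs to this dose, time point and twofold cutoff.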